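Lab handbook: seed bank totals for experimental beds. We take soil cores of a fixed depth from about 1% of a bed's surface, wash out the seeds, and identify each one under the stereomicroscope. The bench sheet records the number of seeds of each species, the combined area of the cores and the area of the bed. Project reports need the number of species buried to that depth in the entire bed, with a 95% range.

1. Check logseries fit, since everything depends on it. With s species among n seeds, solve s = α ln(1 + n/α).
2. Scale up using N = n × bed area/core area and S = α ln(1 + N/α).
3. Avoid Fisher's variance, about α ln 2. It ignores how little was cored, making standard errors three to five times too small.
4. Use Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), where U = S − s, x = n/(n + α) and X = N/(N + α). This covers unseen species and parameter uncertainty.
5. Report S ± 1.96√Var(S) as model-dependent, because clumping is excluded.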